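In bulk RNA-seq of late-gestation mouse placenta from reciprocal crosses, correcting against bulk maternal tissue largely removes contamination bias across the transcriptome. Yet in at least some crosses, the surviving novel autosomal imprinting calls are all maternal, whereas validated autosomal genes split evenly between parents. Many of these candidates are expressed in maternal cells near invasive trophoblast, some mainly so. Taking a strong, replicated, corrected bias as proof of imprinting risks reporting the mother's transcripts as fetal expression.

Maternal cells carry only the mother's alleles, so they mimic imprinting in both cross directions. Contamination from cells at the invasion interface is the likely explanation for the surviving bias. However, most candidates are also upregulated in fetal invasive trophoblast, where some could be truly imprinted. The imprinted genes Tfpi2 and Tnfrsf23 are also expressed at the interface, so location alone cannot decide.

By default, treat novel maternal calls on autosomes as unresolved. Analyse X-linked genes separately, because the mouse placenta silences the paternal X and their maternal bias is expected.

1. Score each gene's bias as one strain's allele fraction when maternally inherited minus its fraction when paternally inherited, giving −1 (paternal) to 1 (maternal). Subtract c × r. Here, c is the contaminating fraction, estimated from genes expected to have 1:1 allelic expression, and r is the gene's genotype-matched maternal-to-fetal expression ratio.

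2. Filter the calls. One workable recipe requires an absolute bias of at least 0.4 with Bonferroni-adjusted P < 0.01 in at least two of three cross types, and excludes genes with r above 3. Novel maternal calls must also lack blood enrichment and exceed 0.7 at the highest contamination estimate. Doubtful candidates still pass both steps.

3. Compare the maternal-to-paternal split of novel and validated autosomal calls, then look up each novel maternal gene in a stage-matched spatial or single-cell atlas. If novel calls are balanced and absent from maternal cells, contamination is less likely, so proceed to ordinary validation. If they are nearly all maternal or appear in maternal interface cells, keep them unresolved.

After correction, the maternal excess is not evident across autosomal genes as a whole or among validated ones, and not every candidate shows the interface pattern. At earlier stages or in other invasive placentas, the recipe's performance is unproven, so take the same precaution.

Report unresolved genes separately and leave them out of imprinting analyses, even at the cost of losing some real ones. If one matters to your conclusions, first try measuring its allelic bias in purified trophoblast or after embryo transfer to a genetically distinguishable host. Call it imprinted only if the bias persists in fetal transcripts.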